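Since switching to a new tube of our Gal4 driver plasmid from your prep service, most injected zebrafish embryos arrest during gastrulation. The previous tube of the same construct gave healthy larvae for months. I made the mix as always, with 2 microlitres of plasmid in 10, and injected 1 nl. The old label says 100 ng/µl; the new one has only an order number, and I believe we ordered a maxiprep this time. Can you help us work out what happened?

Most likely the new tube is much more concentrated and the embryos are getting too much DNA. Your old mix was 20 ng/µl, giving 20 pg per embryo. Maxipreps often come at 500 to 2,000 ng/µl, so the same recipe would deliver 100 to 400 pg. That is enough to arrest gastrulation, particularly with a Gal4 driver, which is itself toxic at high levels.

Measure the new tube after mixing it well, ideally with a dye-based assay such as Qubit, although a NanoDrop will reveal a difference this large. Then dilute an aliquot to 100 ng/µl and use your usual recipe. For example, a stock at 1,000 ng/µl needs 5 µl plus 45 µl of nuclease-free water. Write the concentration on both tubes so that nobody uses the stock by mistake.

If it is already near 100 ng/µl, or still toxic after dilution, the next suspect is carryover of endotoxin, salt or ethanol. A 260/230 ratio well below 2 suggests chemical contamination, but good ratios do not exclude endotoxin. Repurify with an endotoxin-removing kit, or use phenol and chloroform extraction followed by ethanol precipitation and a 70% wash. Least likely is the wrong plasmid, which a diagnostic digest or whole-plasmid sequencing would reveal.

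For your next session, split one good clutch between uninjected controls, the new prep at 10 and 20 pg, and the old prep at 20 pg if any remains. Add a group given the mix without driver to check the other ingredients. About fifty embryos each is plenty, with the drop calibrated in oil for each needle. You should see any arrest by 8 to 10 hours, and can confirm survival and expression the next morning.

If the new prep behaves at 20 pg, simply carry on with the diluted stock. If it alone remains toxic after cleanup, or the digest is wrong, send us the order number and your readings and ask for a replacement prep.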